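Manganese MRI is meant to trace where a patch of mouse cortex sends its connections. Some targets light up within hours and dim by the next day, probably because supply runs out while clearance continues. A late scan undervalues them.

Fly guts with the trafficking protein dynamin blocked fill with fat by six hours, then lose much of it within a day, possibly as uptake fails. In both, what remains is a poor guide to what arrived.

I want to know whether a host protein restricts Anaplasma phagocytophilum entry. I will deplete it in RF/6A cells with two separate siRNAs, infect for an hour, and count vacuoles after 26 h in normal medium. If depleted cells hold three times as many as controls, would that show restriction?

My endpoint also measures arrivals minus departures. Vacuoles are my manganese or fat, and the controls will have lost many. A knockdown that merely slowed departure could pass for one that admitted more bacteria.

These vacuoles begin emptying at about 18 h, seeding small secondary ones, and untreated counts end up roughly fourfold low at 26 h. That could cover my entire difference.

Besides looking earlier, as in those cases, I can block departure. I will give every well 105 µM chloramphenicol at 16 h, fix at 24 h, and confirm full vacuoles in both groups. Only an excess that survives this would support restriction.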